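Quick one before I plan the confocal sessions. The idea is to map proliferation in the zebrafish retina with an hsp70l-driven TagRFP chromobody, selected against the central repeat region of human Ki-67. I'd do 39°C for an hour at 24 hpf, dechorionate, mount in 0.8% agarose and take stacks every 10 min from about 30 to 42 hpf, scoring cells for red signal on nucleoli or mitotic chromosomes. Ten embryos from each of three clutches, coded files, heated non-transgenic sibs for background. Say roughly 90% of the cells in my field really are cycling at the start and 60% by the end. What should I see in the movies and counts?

If the chromobody bound its target, you would see red nucleoli and coated mitotic chromosomes, with positive cells falling from about 90% towards 60%. But will a binder selected on human Ki-67 recognise the fish protein? With actin or PCNA I would hardly worry, because they are highly conserved. Ki-67 has diverged greatly, and its central repeats differ considerably even among mammals, so your single epitope is very unlikely to survive in zebrafish.

I therefore expect diffuse red fluorescence through the cytoplasm and nucleus, in cycling and postmitotic cells alike. Cells will round up and divide without their chromosomes lighting up. The transgenics will be much brighter than their heated siblings, but that only demonstrates expression.

Before booking long sessions, inject chromobody mRNA with H2B-GFP mRNA and inspect a few mitoses, using transfected human cells as a positive control. Plan on a PCNA reporter, zebrafish FUCCI or EdU for the map. As designed, your counts will most likely sit near zero throughout, in all three clutches, and miss the real decline.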